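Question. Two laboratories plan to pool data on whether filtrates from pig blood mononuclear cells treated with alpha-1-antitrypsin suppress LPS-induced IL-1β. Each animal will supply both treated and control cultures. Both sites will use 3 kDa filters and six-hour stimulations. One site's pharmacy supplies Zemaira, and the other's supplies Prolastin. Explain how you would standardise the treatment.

Model answer. Variation between pigs is the usual concern, but each animal serves as its own control.

More serious is that supplier coincides with site. Nominally equivalent materials can differ in uncontrolled ways, producing consistent results locally and disagreement elsewhere. Commercial oxidase tests illustrate this: one bacterial isolate can read positive with one brand and negative with another, for no established reason.

Here the Prolastin site could see nothing, diluting the pooled estimate and casting unfair doubt on its herd or technique.

Matching protein concentration is insufficient. In human cells, suppression follows, and probably requires, free Cys232 thiol. Zemaira is purified with a reducing step and is thiol-rich, whereas thiol-poor Prolastin has little or no effect, the reverse of their standing in ATP assays. Whether pig cells agree needs testing. I would assay every lot fluorimetrically after buffer exchange, express the result as thiols per molecule, and compare both products on cells from the same pigs. Both sites would then share one active lot, with numbers based on its pilot effect.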